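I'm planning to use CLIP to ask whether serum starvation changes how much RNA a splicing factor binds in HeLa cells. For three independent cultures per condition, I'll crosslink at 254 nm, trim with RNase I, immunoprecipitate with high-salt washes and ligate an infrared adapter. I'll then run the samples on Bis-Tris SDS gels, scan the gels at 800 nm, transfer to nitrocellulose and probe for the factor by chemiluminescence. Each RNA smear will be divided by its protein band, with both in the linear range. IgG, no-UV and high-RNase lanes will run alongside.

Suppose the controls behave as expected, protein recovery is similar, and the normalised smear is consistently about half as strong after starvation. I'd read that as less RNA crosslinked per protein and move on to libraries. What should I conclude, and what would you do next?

A reproducible halving with those controls supports your reading, particularly because you have phrased it as RNA crosslinked per protein. Crosslinking depends on contact geometry and sequence as well as occupancy, so the result would not by itself establish that the factor binds half as much RNA.

Scanning the gel before transfer could include free RNA or adapter that nitrocellulose would largely let through. However, that material should also appear in the no-UV lanes, and yours are clean. A co-purifying RNA-binding protein is less likely after high-salt washes, especially if high RNase collapses the smear to just above your factor, although a partner of similar size cannot be entirely excluded. Taking the numerator from the gel and the denominator from the blot leaves room for transfer variation, but similar protein recovery and linear detection across three cultures make that a poor explanation for a consistent twofold difference.

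Digestion is the alternative I would weigh most. Starved cells may contain less RNA, so a fixed RNase dose could trim harder and leave some fragments too short to ligate efficiently. Each fragment carries just one dye, though, so moderate shortening should mainly move the signal down the lane. Digestion severe enough to lose half of it would probably pull the smear visibly towards the high-RNase position, whereas you describe a weaker smear. Reduced transcription could also leave the factor with less pre-mRNA to bind, but that would be a biological explanation for your result and would not invalidate it.

I would conclude, with reasonable confidence, that starvation roughly halves the crosslinked, ligatable RNA recovered per unit of factor, and proceed to libraries as planned. They will show whether binding is redistributed among sites, while the gels remain your evidence for the overall decrease, which normalising to sequencing depth would hide.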